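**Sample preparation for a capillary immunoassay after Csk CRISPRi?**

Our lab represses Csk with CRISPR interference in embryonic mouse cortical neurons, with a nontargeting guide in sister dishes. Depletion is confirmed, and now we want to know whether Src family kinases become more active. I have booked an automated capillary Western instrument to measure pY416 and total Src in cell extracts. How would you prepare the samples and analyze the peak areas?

**Best answer**

Enrich the kinase associated with surface proteins before loading anything. Adaptors recruit Csk to the plasma membrane, while Fyn also occupies perinuclear compartments with little Csk. That unaffected pool probably dilutes the response, so whole-extract pY416 may barely move. Capillary separation and normalization to total Src both leave the pools mixed.

1. Handle sister dishes together. Rock intact cells in PBS with 0.5 mg/mL sulfo-NHS-biotin for 30 minutes at 4°C.
2. Quench twice with 50 mM glycine in PBS.
3. Scrape into 20 mM Tris pH 7.5, 150 mM NaCl and 1% Triton X-100 with EDTA-free protease and phosphatase inhibitors. **Leave out SDS**, since the kinases carry no biotin and are recovered only through their partners.
4. Keep on ice for an hour, sonicate, and spin at 5,000 × g for five minutes at 4°C. Save some supernatant as input.
5. Bind the rest to streptavidin-Sepharose for an hour at 4°C. Wash thoroughly in 50 mM Tris, 150 mM NaCl and 2 M urea.
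6. Boil beads and inputs for five minutes in SDS sample buffer with 100 mM DTT. Dilute to your instrument's buffer limits and measure both in one run, within the linear range and at fixed proportions.
7. Calculate R = pull-down pY416 area / input pY416 area. Divide each CRISPRi R by its sister control R, and compare these values with one using a one-sample t test.

Report both signals too. A rising pull-down with steady input supports local activation, whereas cell-wide activation can leave R unchanged.

Check background without biotin, leakage with a cytosolic marker, capture with labeled streptavidin, and recruitment with total Src and Fyn. Avoid L1-CAM and N-cadherin as references, since their surface levels can rise.

The antibody cannot separate Src from Fyn. Support comes from shRNA and conventional blots, so pilot your version to check recovery and choose replicate numbers.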